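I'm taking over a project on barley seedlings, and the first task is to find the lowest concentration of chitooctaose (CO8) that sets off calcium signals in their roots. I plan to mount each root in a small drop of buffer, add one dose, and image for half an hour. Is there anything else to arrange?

Every trace will reflect the CO8 left in the drop as time passes. Medicago lateral roots remove roughly half within 10 minutes, making the added dose only a starting value. For barley I don't know, so I'll check timed samples by MALDI-TOF. If CO8 holds steady, I'll add nothing. If it drops, I'll try what slows the loss in Medicago: 1 mM acetazolamide for 30 minutes beforehand and throughout exposure. The drug might itself sensitise roots, so I'll report that threshold beside one from solvent-matched 0.1% DMSO controls.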